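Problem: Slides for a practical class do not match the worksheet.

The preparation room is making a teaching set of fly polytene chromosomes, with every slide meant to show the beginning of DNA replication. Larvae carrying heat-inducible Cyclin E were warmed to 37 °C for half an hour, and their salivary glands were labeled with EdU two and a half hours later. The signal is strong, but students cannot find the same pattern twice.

Remedy: Remake the set with a 30-minute pulse at 35 °C, dissecting 70–90 minutes afterward. Select animals on the verge of pupating, whose glands have mostly stopped replicating naturally.

Explanation: Nuclei trickle into S phase after 37 °C, probably because they escape a heat-induced transcription block at different rates. Waiting gets them all labeled but leaves them at assorted stages. The milder pulse brings them in over about 20 minutes. Support for this setting is qualitative, so inspect a few slides across that window before preparing the whole batch.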